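A budding yeast strain with tags on two of its arginine-making proteins, Arg2 and Arg5,6, can fail to grow unless it is fed arginine. Either tag alone is tolerated, possibly because the enzymes form an assembly that can absorb just one disturbance. Two changes that pass separate tests can still fail together.

Keep that in mind with requests like this one.

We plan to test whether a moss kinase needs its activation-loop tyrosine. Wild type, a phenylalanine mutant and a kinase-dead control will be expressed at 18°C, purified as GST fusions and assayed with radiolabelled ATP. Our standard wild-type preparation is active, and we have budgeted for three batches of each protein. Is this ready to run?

The decisive sample carries two alterations, while its control vouches for only one. A protein may have enough reserve to cope with either and too little for both. Here GST and the substitution correspond to the two yeast tags, and should they fail jointly, the tyrosine would take all the blame.

For moss this is only a suspicion, resting on one plant kinase. There, such a mutant is active when fused to maltose-binding protein (MBP) and nearly inactive with GST, although wild type works with both. Three batches would simply repeat any such effect.

We therefore advise ordering all three proteins with each tag, and removing the tag from part of every preparation. Assay equal molar amounts within the linear range. For each format, subtract the kinase-dead rate and divide mutant by wild type. Call the tyrosine required in vitro only if that ratio stays near zero throughout, and report any disagreement as a construct-dependent effect.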